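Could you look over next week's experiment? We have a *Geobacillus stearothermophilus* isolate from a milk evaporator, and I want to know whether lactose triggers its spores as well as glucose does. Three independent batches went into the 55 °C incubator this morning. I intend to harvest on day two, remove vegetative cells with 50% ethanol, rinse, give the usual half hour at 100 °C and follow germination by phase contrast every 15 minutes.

The essential change is to stop heating the ethanol-cleaned spores. Each treatment activates them separately, but your sequence can virtually eliminate the response to both sugars, making a lactose responder look negative.

1. Harvest on day four. Two-day spores may not respond, and week-old ones can lose their lactose response.
2. Divide each batch four ways before cleanup, since this behavior is known from only a few strains. Leave one portion simply water-washed. Give the second 50% ethanol for one hour at 25 °C and four water washes. Water-wash the third, hold it at 100 °C for 30 minutes and ice it. Give the fourth ethanol and then heat, purely as a control.
3. Incubate each at 55 °C in plain buffer, 100 mM glucose and lactose.
4. At zero and four hours, classify 100–150 spores. Calculate the dark-plus-grey fraction p and its standard error, √[p(1−p)/n], where n is the number counted. Anything under about 5% is below quantification.
5. Judge lactose from the singly treated portions, and save the 15-minute sampling for a treatment that works.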